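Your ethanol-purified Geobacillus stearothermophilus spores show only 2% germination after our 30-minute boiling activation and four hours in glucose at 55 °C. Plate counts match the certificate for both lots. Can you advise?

The likeliest explanation is the boiling step, so please try a fresh aliquot without it. Ethanol purification already activates these spores, and boiling afterwards can almost abolish their response to glucose, although it would take a direct comparison to confirm this for your lots. Your plate counts show that both lots are viable, but colony formation on rich agar does not guarantee a rapid response to a single sugar.

Run unheated and boiled spores side by side at 55 °C, and test each in buffer alone, glucose and tryptic soy broth. Count at least 150 spores by phase contrast at zero, one, two and four hours, adding a 30-minute reading for the broth before outgrowth obscures the result. Use fresh, filter-sterilised glucose, with 100 mM in phosphate buffer at pH 7 to 8 as a starting point, because autoclaving glucose with phosphate can produce inhibitors.

If the unheated spores respond to glucose, omit the boiling from now on. If boiled spores now respond too, the earlier glucose solution was probably at fault. If even unheated spores germinate only in broth, glucose alone may be insufficient, in which case try adding L-valine, or use broth if you do not need a defined germinant.

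If the glucose response stays poor, you can also try chemical activation. Resuspend a small unheated aliquot in freshly prepared 0.2 M sodium nitrite at pH 8 and hold it for about 17 hours at 30 °C. Wash two or three times in sterile water, then add your glucose solution and incubate at 55 °C. Nitrite is toxic, so keep it away from acids and collect the washes as chemical waste.

Should your protocol require boiling followed by glucose, the best fallback is a crop purified only by repeated cold water washes, tested beside the present material before you commit to it. If nothing germinates even in broth, please send us both lot numbers, your storage conditions and your scoring method so that we can investigate.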